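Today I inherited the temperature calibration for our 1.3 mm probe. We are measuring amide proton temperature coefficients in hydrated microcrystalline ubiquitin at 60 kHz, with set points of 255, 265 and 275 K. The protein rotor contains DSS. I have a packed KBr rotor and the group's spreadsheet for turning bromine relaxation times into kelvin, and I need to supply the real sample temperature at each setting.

Filling in the spreadsheet won't be enough. Friction will bring the sample near room temperature, where T1 moves only about 0.5% per kelvin. It can disagree with the KBr shift by some 10 K and make the span half again too wide, flattening our coefficients by a third. Recovering the controller's 20 K would prove nothing, since the heating offset can vary.

I'll record both T1 and the bromine shift at each setting, using our usual speed and gas flows. The shift converts as T = T_ref − (δ − δ_ref)/0.025, with ppm values corrected for field drift and a reference taken at known temperature under slow spinning.

The protein supplies an independent reading, T ≈ 96.9(7.83 − δ), from water against DSS. Should additive hydroxyls obscure the water, I'll substitute sealed neat methanol.

I'll compare absolute values and spans separately, taking the proton scale if another method reproduces its span within 1–2 K. Outliers won't be averaged in. If nothing agrees, we report coefficients on each scale. Experience elsewhere is mixed, so only this check will show how our probe behaves.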